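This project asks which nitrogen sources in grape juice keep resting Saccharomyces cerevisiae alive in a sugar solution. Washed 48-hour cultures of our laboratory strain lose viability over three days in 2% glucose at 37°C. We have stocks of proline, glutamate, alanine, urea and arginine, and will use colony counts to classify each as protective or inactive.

The primary test will use the lowest glucose concentration that kills fully. Using only 2% (110 mM) could miss around three logs of protection from poor nitrogen sources.

We will first test 0, 2, 4, 6, 8, 10, 20 and 110 mM at OD600 1.3 in 2% sorbitol, verifying that the plateau lies above the plating limit. We expect it to begin near 10 mM, although that figure rests on one strain background.

Each compound will be tested at the selected dose and at 110 mM glucose. Compound concentrations will be 1, 10 and 110 mM, except for arginine, which inhibits growth from 10 mM and will span 1–10 mM. Toxicity in glucose-free controls will not disqualify a compound.

The endpoint is log10(S_compound / S_control), where S is final CFU / initial CFU. We will estimate its difference between glucose doses with a confidence interval. Hits will be checked for residual glucose, and by reactive oxygen and propidium iodide staining at one hour. Compounds effective only in low glucose will be classified as dose-dependent protectors.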